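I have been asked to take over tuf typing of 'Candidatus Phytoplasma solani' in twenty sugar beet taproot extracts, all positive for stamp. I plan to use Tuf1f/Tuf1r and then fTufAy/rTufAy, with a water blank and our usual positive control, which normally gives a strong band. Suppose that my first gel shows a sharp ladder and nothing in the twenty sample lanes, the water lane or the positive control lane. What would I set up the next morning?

I know that this assay gives weak or absent bands in nearly half of infected sugar beets, and that those call for fusAF1/tufBR1 followed by fusAF2/tufBR1. But that applies to samples that fail in a run that worked. Here my dependable control would be blank too, so the gel would tell me nothing about the beets, and I would have no reason yet to change primers. I would check the polymerase, dNTPs, primer dilutions and cycler program, make a fresh master mix, and repeat the standard nested PCR with the same controls.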